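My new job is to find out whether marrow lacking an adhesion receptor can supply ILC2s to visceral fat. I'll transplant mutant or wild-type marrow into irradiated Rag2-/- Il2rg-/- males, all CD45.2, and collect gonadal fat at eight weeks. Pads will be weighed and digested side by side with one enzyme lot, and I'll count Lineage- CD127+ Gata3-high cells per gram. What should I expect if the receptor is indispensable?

Most people would fret about uneven digestion, but processing both groups together with one lot should keep that from favouring either.

My instinct is to answer "zero", yet that treats the recipient as a blank on the strength of its description. If a blank has a signal of its own, and the added material has no distinguishing tag, the readout can never fall below that signal. Total failure then looks like partial success.

For me, that would mean a few host cells in the fat being counted as mutant immigrants. I might go hunting for a second homing route that doesn't exist.

There is reason to wonder. In the lung, this strain can retain immature Lineage- CD127+ cells, some with high Gata3, so those markers don't guarantee a donor cell. Some labs don't detect them, and lung findings can't tell me what's in fat. My honest prediction is "the same as an untransplanted host", and I have to measure that in our colony.

I'll keep a group of irradiated littermates without marrow, and stain their fat and lungs alongside the recipients'. The residual lung cells lack ST2 and CD25, so I'll require both within the Gata3-high RORγt- gate. Before trusting that gate in fat, I need to see it essentially empty without a transplant and clearly filled by wild-type marrow. I'll confirm engraftment from splenic B cells and compare absolute counts. Only ST2+ CD25+ cells clearly above background will go down as mutant ILC2s, and any marker-negative cells will stay unassigned until genotyped.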